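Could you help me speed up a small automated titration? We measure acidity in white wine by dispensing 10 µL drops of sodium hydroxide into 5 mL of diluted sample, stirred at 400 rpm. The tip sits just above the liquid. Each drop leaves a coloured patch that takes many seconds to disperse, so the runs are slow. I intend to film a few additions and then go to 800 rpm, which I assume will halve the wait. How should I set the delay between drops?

Test a raised tip alongside faster stirring before you choose a delay. In a few millilitres, a fall of about 3 cm can make mixing roughly five to eight times faster, compared with three to five times for doubled speed. Your estimate could therefore understate the gain from stirring and miss a larger one. Weak stirring can erase the advantage of height, so vary both.

1. Clamp the tip at 0, 1.75 and 3.5 cm above the liquid, and run each position at 200, 400 and 800 rpm.
2. Use acidified methyl red and thymol blue, adding one drop of equivalent base. Record at least four backlit additions per setting at 240 frames per second.
3. Track the standard deviation of normalised green intensity in a fixed region. Time its 95% approach to the final value.
4. Choose a consistently quick setting without splashing, and make the delay longer than its slowest replicate, allowing for detector response.

Those ratios rest on one vessel shape and test liquid, so confirm the delay by checking a wine's endpoint against a slow titration.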